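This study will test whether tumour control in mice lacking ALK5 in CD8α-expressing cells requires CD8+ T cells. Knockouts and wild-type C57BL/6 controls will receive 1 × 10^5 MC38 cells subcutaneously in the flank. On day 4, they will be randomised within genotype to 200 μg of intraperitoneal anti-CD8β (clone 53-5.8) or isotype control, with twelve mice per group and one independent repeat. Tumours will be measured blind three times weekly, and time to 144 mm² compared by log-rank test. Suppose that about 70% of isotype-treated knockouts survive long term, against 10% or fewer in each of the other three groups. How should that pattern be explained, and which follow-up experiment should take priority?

I count roughly eight or nine survivors among twelve isotype-treated knockouts, against at most one in each other group. The antibody removes essentially the whole advantage, so I need to know what it removes.

Could it take out CD8α-expressing dendritic cells, which cross-present tumour antigen? Losing most of them could mimic T-cell depletion. But they carry CD8αα homodimers, and 53-5.8 binds CD8β, found on conventional CD8αβ T cells. The dendritic cells lack the target, so I can dismiss that explanation.

Could the dose run out or arrive too late? Two hundred micrograms of IgG is about 8 × 10^14 molecules. Roughly a few times 10^7 CD8 T cells, with perhaps 10^5 sites each, offer a few times 10^12 sites, leaving an excess of around a hundredfold or more. Depletion takes a day or two, while the effector response builds over one to two weeks, so day 4 is early enough. Cells return over weeks, but that would tend to rescue depleted knockouts, and their poor survival shows it did not matter much.

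What remains open is where ALK5 loss acts. The antibody is specific for CD8β, but the deletion follows CD8α and, depending on the driver, could reach dendritic cells or CD4 cells through their double-positive stage. That leaves the requirement for CD8 T cells intact, although it limits what I can say about mechanism.

I read the pattern as showing that the knockouts' tumour control requires CD8αβ T cells, most likely because losing ALK5 frees them from TGFβ suppression. My priority would be to test that directly by transferring equal numbers of purified knockout or wild-type CD8 T cells into matched T-cell-deficient, ALK5-intact hosts and challenging with MC38. Better control with knockout cells would show that the advantage resides in those T cells.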